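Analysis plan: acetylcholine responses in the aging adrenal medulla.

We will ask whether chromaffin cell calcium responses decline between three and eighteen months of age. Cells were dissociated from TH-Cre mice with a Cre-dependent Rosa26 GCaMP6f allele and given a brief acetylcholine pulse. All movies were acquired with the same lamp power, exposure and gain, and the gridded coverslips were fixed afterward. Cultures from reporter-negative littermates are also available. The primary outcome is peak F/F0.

The conventional analysis would average peak F/F0 over all cells at each age, trusting the ratio to remove differences in expression. We will not rely on that average. TH-Cre can leave some chromaffin cells barely fluorescent, even with a Rosa26 reporter, and their ratios can be roughly sevenfold smaller. A different share of such cells could therefore mimic aging.

Our working model is observed F/F0 = 1 + (R − 1) × G/(G + A), where R is the indicator's true fold change, G its resting fluorescence and A cellular autofluorescence. Expression drops out only when G far exceeds A.

1. We will subtract cell-free background and plot peak ratio against baseline fluorescence for each mouse.
2. We will measure time to peak, half-width, noise and bleaching. Dim, noisy, bleaching cells with ordinary kinetics will be treated as probable weak expressers. Bright cells with small ratios will prompt a check of resting calcium. Amplitude differences at matched baselines, or altered kinetics, will prompt physiological follow-up.
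3. We will stain the coverslips for GFP and tyrosine hydroxylase and relocate the recorded cells to assess expression and identity.
4. We will estimate A from reporter-negative cells at the same settings. Ionomycin-derived F0/Fmax will not count as independent evidence, because A biases it too.
5. We will assign high and low basal fluorescence classes using one brightness cutoff, chosen blind to age. Counts, amplitudes and kinetics will be reported for each class without pooling amplitudes.
6. We will compare ages within the bright class, with the mouse as the unit. Small ratios in dim cells will not be described as reduced calcium entry.

Evidence linking dimness to small ratios is limited and the autofluorescence model is untested, so our interpretation will depend on the staining. Before breeding another cohort, we will check in several animals whether Sox10-Cre labels more uniformly.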